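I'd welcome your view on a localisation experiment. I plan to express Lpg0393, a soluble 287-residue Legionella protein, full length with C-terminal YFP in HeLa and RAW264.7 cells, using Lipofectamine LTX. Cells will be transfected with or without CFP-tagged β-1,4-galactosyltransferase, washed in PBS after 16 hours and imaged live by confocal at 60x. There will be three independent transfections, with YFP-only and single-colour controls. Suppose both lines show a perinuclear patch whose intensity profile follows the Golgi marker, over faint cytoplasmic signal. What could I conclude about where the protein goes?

I'll start with the labels, since they could create an apparent match. CFP can bleed into the YFP channel, but the single-colour controls measure that, and a patch in cells without the marker would rule it out. CFP and YFP can also associate weakly, so could the marker recruit the fusion? In the usual galactosyltransferase construct, CFP sits in the Golgi lumen, while a soluble effector stays on the cytosolic side, so they cannot meet. That position also keeps YFP away from acidic lumens that would quench it.

Next I think about transfection. Lipofectamine complexes accumulate in endosomes, and overexpressed protein can collect in an aggresome beside the Golgi. To mislead me, either would have to reproduce the marker's shape in two quite different cell lines. An aggresome usually forms a compact body that displaces the Golgi, so matching profiles argue against it, and the YFP-only cells receive the same lipid. I would still check that the patch appears in dim cells. A brief PBS wash is unlikely to relocate the protein, and live imaging avoids fixation and extraction artefacts.

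That leaves resolution. Confocal microscopy resolves roughly 250 nm laterally, and recycling endosomes crowd around the Golgi. This prevents me from assigning a particular cisterna or excluding some endosomal contribution, but a profile that follows the marker still makes the Golgi the likeliest location.

Provided YFP alone is diffuse and the patch also appears without the marker, I would conclude that ectopically expressed Lpg0393-YFP concentrates at the Golgi in both lines, with a smaller cytosolic concentration, probably by binding the cytoplasmic face of the membranes. This does not establish where the much smaller amount delivered by Legionella goes during infection. To sharpen the assignment, I would disperse the Golgi with nocodazole and see whether the signal follows the ministacks.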